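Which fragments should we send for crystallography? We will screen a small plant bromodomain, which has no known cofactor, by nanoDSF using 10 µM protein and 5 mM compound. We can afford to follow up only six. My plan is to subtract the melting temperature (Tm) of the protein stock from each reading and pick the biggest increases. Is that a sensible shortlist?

Before ranking, compare untreated samples with ones whose protein, buffer and fragments have each been Chelex-treated. A 0.1 mol% metal impurity at your dose supplies 5 µM metal, and the protein may carry its own, so either term in your subtraction could mislead. Chelex lowers the Tm of a fungal muramidase's cell-wall-binding domain, probably by stripping stray metal, which makes yours worth checking.

Use washed resin equilibrated to assay pH, starting around 50 mg/mL for an hour. Remove it, move to metal-free plastic, and recheck pH and concentrations. Melt both sets with and without fragments, in triplicate under matched conditions.

If the baseline falls by more than the scatter, confirm that 1 mM pH-matched EDTA does much the same to untreated protein and that one equivalent of zinc rescues treated protein. Should either fail, investigate other metals, pH and protein damage first.

With any drop accounted for, rank by Tm(treated, with fragment) − Tm(treated, alone), and send the six largest reproducible shifts.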